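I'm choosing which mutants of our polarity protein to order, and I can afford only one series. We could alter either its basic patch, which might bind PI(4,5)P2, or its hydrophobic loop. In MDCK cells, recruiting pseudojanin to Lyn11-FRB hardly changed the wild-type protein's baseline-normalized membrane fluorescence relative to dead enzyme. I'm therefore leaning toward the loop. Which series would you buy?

Hold the order, because you haven't excluded PI(4,5)P2. Lyn11-FRB may itself strip some protein from the membrane, which neither normalized traces nor an anchor-bearing dead control would expose. The precedent is slim, but checking is cheap. Score expression-matched cells with and without anchor as 100 × membrane/(membrane + cytosol), and leave those scores unnormalized. A drop makes your negative result unreliable. Then omit the anchor and compare about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and protein alone. If only active enzyme reduces localization, the basic patch remains a serious candidate.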